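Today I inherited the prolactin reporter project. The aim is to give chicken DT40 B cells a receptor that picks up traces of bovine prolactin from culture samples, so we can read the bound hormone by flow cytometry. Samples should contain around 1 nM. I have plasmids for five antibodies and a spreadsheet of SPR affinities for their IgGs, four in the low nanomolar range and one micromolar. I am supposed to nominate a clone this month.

If I simply nominate the spreadsheet's winner, I could build a reporter that sheds its prolactin during washing and discard one that holds on. Those numbers belong to soluble IgG. Neither a monomeric hormone nor equal receptor expression guarantees the same order on a membrane.

The micromolar clone will probably stay last, but I consider the others tied. I need all five expressed on DT40, with a nonbinding control, and one tight expression gate set with a Fab so I don't crosslink anything.

I'll titrate monobiotinylated prolactin from 0.1 nM until it plateaus. Real samples are unlabeled, so I'll repeat with native hormone and an antibody to a separate epitope, timing each quick wash identically. After subtracting background, I'll express every signal as a fraction of saturation. That fraction at 1 nM decides my nomination.

For support, I'll flood labeled cells with unlabeled prolactin, fit background + amplitude × exp(−koff × t), and compare half-lives, 0.693/koff.

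The precedent for misranking is narrow and may not extend to chicken cells. Setting my ranking beside the spreadsheet will tell me.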